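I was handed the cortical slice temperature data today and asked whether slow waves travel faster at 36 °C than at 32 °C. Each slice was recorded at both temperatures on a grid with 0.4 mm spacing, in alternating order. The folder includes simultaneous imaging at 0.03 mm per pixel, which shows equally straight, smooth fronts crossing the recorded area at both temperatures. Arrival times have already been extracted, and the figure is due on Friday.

A coarse grid inflates speed when fronts bend between its contacts, because differently oriented arrival-time gradients partly cancel. That can reverse a comparison if one condition has more hidden bending, and straightness on the grid would not reassure me. Here, though, the fronts are equally straight at 0.03 mm at both temperatures, so the gradients being averaged already point the same way. I have no reason to run a downsampling series. I will compute 1/‖∇T‖ from the grid's arrival times T, take each slice's median at each temperature, and make the usual paired comparison.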